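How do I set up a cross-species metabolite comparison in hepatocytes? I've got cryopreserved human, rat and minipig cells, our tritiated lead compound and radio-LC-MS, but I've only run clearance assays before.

Run it like your clearance assay, with more compound, longer incubations and larger samples. I'd use 1 million viable cells/mL in Williams' E medium, 0.5–1 mL per incubation, and 10 µM compound at about 1–2 µCi/mL. Check that radiochemical purity is at least 97% and viability about 80% or better, and keep DMSO at or below 0.1%. Use pooled human donors and match animal strain and sex to your toxicology plans.

Shake duplicates at 37 °C under 5% CO2 and sample at 0, 1, 2 and 4 hours. Include a cell-free control, blanks containing only vehicle and cells, and 7-ethoxycoumarin to confirm oxidation and conjugation. Add 1 µM incubations if saturation is likely, or switch to plated cocultures if your clearance data predict little turnover.

Quench cells and medium together with three volumes of cold acetonitrile, centrifuge and wash the pellet, aiming for at least 85–90% recovery. Count supernatant aliquots before and after drying, because volatile loss suggests tritiated water, and metabolites that lose the label will appear only by MS.

Concentrate gently and profile every species on the same 30–45 minute gradient, quantifying by radioactivity and identifying by MS/MS. Compare each metabolite as a percentage of sample radioactivity, ideally at similar parent depletion, and flag any human metabolite that is absent or much lower in both animals.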